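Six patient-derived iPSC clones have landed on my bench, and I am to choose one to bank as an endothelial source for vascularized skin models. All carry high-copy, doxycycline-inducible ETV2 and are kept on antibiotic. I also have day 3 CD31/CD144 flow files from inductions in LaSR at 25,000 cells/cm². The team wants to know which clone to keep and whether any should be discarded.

A quick verdict could discard good clones as silenced, because LaSR can hold even a capable line to about one third endothelial cells. Insulin-free DMEM/F12 can lift that past nine tenths, while adding insulin pulls it down. Before ranking anything, I'll reseed at 100,000–300,000 cells/cm² for next-day near confluence, then feed only DMEM/F12 with 1 µg/mL doxycycline for three days. Falling counts are acceptable, since later expansion restores numbers. Reports vary among laboratories, so each clone also gets an equally dense LaSR well for comparison by flow.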